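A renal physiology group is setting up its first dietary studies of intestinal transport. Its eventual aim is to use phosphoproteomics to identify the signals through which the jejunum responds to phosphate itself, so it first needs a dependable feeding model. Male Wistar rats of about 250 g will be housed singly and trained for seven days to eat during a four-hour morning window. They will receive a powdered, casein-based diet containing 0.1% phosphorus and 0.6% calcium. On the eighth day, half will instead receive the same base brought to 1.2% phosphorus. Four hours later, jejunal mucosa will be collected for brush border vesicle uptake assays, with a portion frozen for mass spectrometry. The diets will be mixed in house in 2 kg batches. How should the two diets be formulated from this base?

The simple recipe is to stir sodium phosphate into half of the base, but the accompanying ions matter when you want signals from phosphate itself.

Going from 0.1% to 1.2% requires 22 g of phosphorus per 2 kg, or 22/31 = 0.71 mol. Even the monosodium salt brings 0.71 × 23 = 16 g of sodium, or 0.8% of the diet, against an assumed 0.1% in the base. That would remain a substantial change if the base held several times more, and it could alter jejunal transport and phosphorylation. Potassium phosphate merely changes the confounder, while calcium phosphate alters calcium intake and dissolves poorly. The control therefore needs matching sodium.

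Acidity also matters. Monobasic phosphate releases about 0.8 protons per molecule at pH 7.4. An assumed 15 g meal supplies 0.71 × 15/2000 = 5.3 mmol of added phosphate, and so up to 5.3 × 0.8 = 4.2 mmol of acid. Even a third of that is appreciable for a 250 g rat, which favours a neutral 4:1 mixture of dibasic and monobasic salts.

Matching with sodium chloride leaves chloride unequal, but bicarbonate or citrate would introduce an alkali load, so chloride is the better compromise.

For the high-phosphorus diet, I would use 81 g of anhydrous Na₂HPO₄ (0.57 mol × 142) and 17 g of anhydrous NaH₂PO₄ (0.14 mol × 120). These supply 2 × 0.57 + 0.14 = 1.28 mol of sodium. For the control, use 75 g of NaCl (1.28 mol × 58.4) plus 23 g of cellulose, matching the 98 g addition. Make each up to 2 kg with the same base, formulated to give 0.6% calcium and 0.1% basal phosphorus in the finished diets.

I am fairly confident this will isolate phosphate much better than an unmatched supplement, though less sure of palatability. Feed the salted control throughout training so that sodium does not jump on day eight, and weigh each rat's final meal to check that intakes are comparable.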